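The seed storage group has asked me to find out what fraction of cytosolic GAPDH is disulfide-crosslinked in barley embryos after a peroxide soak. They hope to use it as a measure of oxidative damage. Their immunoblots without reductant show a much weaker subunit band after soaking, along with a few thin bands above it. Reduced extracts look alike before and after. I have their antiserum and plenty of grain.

Most people would scan the subunit band and call its decline crosslinking, reassured by the recovery with reductant. But I would get that same recovery if oxidation merely made the free subunit unrecognizable. Their damage measure could be counting mostly uncrosslinked enzyme. Support for this effect is thin, and I don't know that it happens in barley, so I'll test it by letting size sort the protein before I restore detection.

That calls for diagonal electrophoresis. I'll block thiols with NEM before grinding, add markers to the extracts and run them unreduced. Each excised lane goes into 500 mm-deep trays only if convenient; what matters is the reductant, initially 500 mM DTT at 65 °C for 15 minutes, titrated to maximal recovery. Then it goes sideways onto a reducing gel for a second run and blot.

I'll sum the subunit-sized spots that fell from heavier positions (C) and measure the one on the marker diagonal (D), within the linear range. The crosslinked fraction is about C/(C + D). If the ordinary band loss is much larger, the gap suggests hidden monomer, provided unsoaked enzyme was all detectable monomer.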